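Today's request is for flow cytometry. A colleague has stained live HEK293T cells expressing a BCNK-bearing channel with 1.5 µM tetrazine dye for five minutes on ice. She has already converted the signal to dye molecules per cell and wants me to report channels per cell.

Her dye count may be only about a fifth of the channel count. Whatever the detector, cell-surface labeling slows sharply after a minute or two and falls short of solution predictions. Pushing time, temperature or concentration pays poorly, and more dye can injure cells.

I will count channels independently with a saturating, brightness-calibrated 1:1 fluorescent ligand, titrated on this mutant and corrected for unlabeled ligand. Dye number divided by ligand number gives the labeling per channel. Experience varies among labs, so I must check that ratio before correcting anything.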